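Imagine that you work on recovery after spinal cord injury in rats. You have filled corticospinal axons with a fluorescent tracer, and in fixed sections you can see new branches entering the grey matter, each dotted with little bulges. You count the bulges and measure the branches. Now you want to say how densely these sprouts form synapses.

Take some of those very branches to the electron microscope, and follow them through both bulges and shafts. You need two numbers from that. One is p: of the bulges you counted, what fraction have a synapse? The other is s: of all the presynaptic sites present, what fraction did your count catch?

Then multiply bulges per millimetre by p and divide by s. Carry the uncertainty in each, and resample your rats.

Why go to this trouble? Because tracer fills space. A bulge around a mitochondrion can look just like a terminal, however carefully you measure its width, and a synapse on a smooth stretch looks like plain axon. One mistake pushes your answer up, the other pushes it down, and they have no obligation to balance.

Could you look the numbers up? Reports are inconsistent even for mouse cortex, and may not apply to rat sprouts at all, so test your own tissue. If you can't, call your result raw varicosity density, and show how the synapse estimate moves across stated assumptions for both fractions.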